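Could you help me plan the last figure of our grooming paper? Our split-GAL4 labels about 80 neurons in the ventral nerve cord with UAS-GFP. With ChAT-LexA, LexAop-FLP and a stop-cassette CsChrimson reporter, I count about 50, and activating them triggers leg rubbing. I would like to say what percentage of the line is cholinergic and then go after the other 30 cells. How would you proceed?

A flip-out intersection can label neurons outside the pattern counted with the parent's reporter. Your 50 therefore need not lie among your 80, and neither the percentage nor the "other 30" is established. Transmitter intersections can add up to nearly twice their parent, although the evidence is too thin to say how often. I would test your line this way.

1. Count the parent and the cholinergic, GABAergic and glutamatergic intersections under matched conditions. A sum clearly above the parent means overlap, outside cells or both. A matching sum could still conceal offsetting errors.

2. Stain the intersections for GABA to assess purity and overlap. If distinct classes still outnumber the parent, suspect outside cells.

3. Compare positions, projections and brightness, and check for leak without FLP or one hemidriver.

4. Most importantly, perform ChAT in situ hybridisation in the UAS-GFP flies. Double-positive cells divided by all GFP cells gives each animal's cholinergic fraction.

Until then, publish separate counts with genotype, spread and sample size. Attribute leg rubbing to "ChAT-LexA intersection neurons", noting that cells outside the parent pattern could contribute.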